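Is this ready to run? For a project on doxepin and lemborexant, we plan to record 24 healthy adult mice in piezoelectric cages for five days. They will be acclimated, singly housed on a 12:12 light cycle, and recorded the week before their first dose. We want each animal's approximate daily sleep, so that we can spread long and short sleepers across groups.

An inferred score can mislead when some subjects have a shortcut to it. In button-pressing games meant to measure cooperation, pairs who merely hurry collect wins because quick reactions tend to coincide. For piezo, the shortcut is probably sedation: an awake mouse lies still, breathes regularly and gets marked asleep. Sleep is especially overstated under doxepin, so equal gains on two drugs need EEG/EMG confirmation before duration is ruled out.

That distortion needs a drug in the animal, though, and yours won't have received any. Piezo is well suited to estimating sleep in undrugged mice. Run the five days as planned, average each animal's daily totals, and balance your groups on those.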